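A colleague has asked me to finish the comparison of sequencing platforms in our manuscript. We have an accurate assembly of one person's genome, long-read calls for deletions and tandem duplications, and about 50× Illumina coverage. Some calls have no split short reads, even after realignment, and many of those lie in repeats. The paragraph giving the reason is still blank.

Lying in a repeat doesn't prove that a junction matches the reference. Identity matters more for deletions, but around three quarters of unsupported duplications are likely to be distinguishable. I need to ask two questions of each isolated variant, after confirming its assembled allele against at least three spanning long reads and finding no leftover differences.

Could a perfect read reveal it? I'll align every read-length window spanning a breakpoint to the local reference, both with and without that variant. The proportion favouring the edited version is low below 0.3 and high from 0.5.

Did we obtain perfect reads? I'll align our Illumina data to the allele and tally flawless breakpoint crossings. Fewer than five, when supported variants have many more, suggests that a high-scoring junction was poorly sequenced. A variant can also fail both tests.

The assembly lets me check this. With simulated reads of matching length and depth, the high scorers should gain support. I'll report our own class fractions for each variant type, since the general evidence is narrow. These counts won't justify blaming GC bias.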